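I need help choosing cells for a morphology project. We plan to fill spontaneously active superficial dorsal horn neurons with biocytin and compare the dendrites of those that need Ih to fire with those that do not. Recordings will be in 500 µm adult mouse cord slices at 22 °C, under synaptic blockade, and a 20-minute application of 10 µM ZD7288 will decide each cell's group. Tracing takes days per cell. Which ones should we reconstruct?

Reconstruct cells classified after 90 minutes of ZD7288. Almost complete loss of Ih can take well over an hour under your conditions, so sorting at 20 minutes risks filling the resistant group with dependent cells and blurring any anatomical difference.

Keep the synaptic blockers on, and compare the last five minutes in ZD7288 with the five just before it. Assign cells at or below 20% of control to a "ZD7288-inhibited" group, since silencing alone leaves Ih dependence unproven. Check rundown with equally long vehicle runs, and spend your tracing time only on cells that complete the full exposure.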